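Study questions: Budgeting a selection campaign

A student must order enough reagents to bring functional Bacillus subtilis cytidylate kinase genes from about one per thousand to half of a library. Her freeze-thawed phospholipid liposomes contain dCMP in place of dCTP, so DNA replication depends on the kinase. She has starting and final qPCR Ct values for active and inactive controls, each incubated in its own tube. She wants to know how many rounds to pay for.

**1. What generates her Ct changes, and can they set the budget?**

Templates multiply when dCTP is available. In a pool, nucleotide products may leak from producers into inactive liposomes, regardless of charge or single-template loading. Isolated controls miss this, so she could budget too few rounds.

**2. What should she measure instead?**

She should make tighter membranes from cholesterol/DOPC/DOPE/DOPG/cardiolipin at 30/35/25.2/8.4/1.4 mol%, load the controls separately, and incubate them both alone and combined 1:1 after thawing is complete, with external DNase. Each template's amplification is E^(Ct_start − Ct_end), for per-cycle factor E. Extra inactive amplification upon mixing signals cross-feeding. Cholesterol's benefit is partial and lightly tested, so she should replicate with and without it, choosing on enrichment and adequate DNA recovery. Heavy residual feeding calls for diluting escaped product and retesting.

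**3. How many rounds follow?**

Enrichment, F, is active divided by inactive amplification in the mixture. She should confirm it with premixed DNA, loading less if it falls. She then needs approximately log(1000)/log(F) rounds, rounded up. A hypothetical F of 5 requires five rounds, whereas 2 requires ten.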